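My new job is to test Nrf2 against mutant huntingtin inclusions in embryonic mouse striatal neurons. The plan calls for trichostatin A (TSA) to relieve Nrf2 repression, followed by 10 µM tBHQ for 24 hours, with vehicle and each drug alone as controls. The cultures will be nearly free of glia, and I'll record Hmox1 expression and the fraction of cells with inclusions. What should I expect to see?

Anyone would point out that TSA alters many genes, but the TSA-only wells will show what it does to inclusions by itself.

What bothers me more is that one ingredient could be pulling both ways. When help and harm come from the same molecule, leaving it out removes both, so an omission control can't readily separate them. A sizeable benefit may then register as nothing.

The help here would be Nrf2 activation, and the harm would be oxidative stress from tBHQ, which could encourage protein aggregation. In de-repressed cortical neurons, this dose can induce Nrf2 targets while failing to lower α-synuclein, and such stress is a possible cause. I have another neuron and another protein, so I can't assume the same result. Still, my guess is that Hmox1 will rise with little change in inclusions, tempting me to drop Nrf2 without a fair test.

I need to pick the activator by its cost to neurons at a given level of activation. In cortical cultures that criterion points to nanomolar CDDO-TFEA, which does lower α-synuclein after TSA. I'll try it at 5, 50 and 250 nM against 1, 10 and 50 µM tBHQ for 8 hours, lining up doses by Srxn1 induction in separate astrocytes. In striatal neurons I'll measure Jun, with survival a day or two later. Only an effective dose that passes both checks goes into the huntingtin experiment.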